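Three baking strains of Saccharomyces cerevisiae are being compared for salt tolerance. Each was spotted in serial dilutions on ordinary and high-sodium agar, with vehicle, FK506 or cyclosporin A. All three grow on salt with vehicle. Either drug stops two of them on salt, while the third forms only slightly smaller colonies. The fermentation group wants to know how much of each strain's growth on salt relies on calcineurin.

The natural first attempt is to equate growth lost on drug with dependence. To see what this assumes, let G(a) be growth on salt when a fraction a of calcineurin activity remains. Dependence is G(1)/G(0). A drug leaving activity r measures G(1)/G(r). If growth rises with activity and the drug hits nothing else, then

G(1)/G(r) ≤ G(1)/G(0).

The value of r can depend on entry, efflux and the supply of binding protein, which is FKBP12 for FK506 and cyclophilin A for cyclosporin A. These are properties of each strain. Both drugs can therefore leave substantial activity in the third strain while stopping its relatives. Two agreeing lower bounds are still lower bounds, so expect a larger defect when a is zero.

1. Set a to zero by deleting both catalytic-subunit genes, CNA1 and CNA2. Obtain two independent mutants per background, ideally with native-locus complementation.
2. Spot fivefold dilutions of parents and mutants on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A, with and without salt. Read them at 48 hours.
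3. Count the spots that the untreated mutant loses relative to its untreated parent. With n lost on salt and m without it, salt-specific dependence is roughly 5^(n−m).
4. Compare the untreated mutant with the treated parent. Poorer mutant growth suggests that r exceeds zero. If a drug harms the mutant further, suspect other targets, which can break the inequality.
5. Compare mutants across backgrounds, since real differences can accompany partial inhibition.
6. Transfer stressed cells to ordinary agar for 48 hours to distinguish arrest from death.
7. Run triplicate shaken cultures, with and without salt, for up to 96 hours. G also depends on culture format, so a mutant that leads on agar may be as impaired as the others in broth.

Direct evidence for these gaps is limited and comes from another fungus. Steps 4 and 7 test them in these strains.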